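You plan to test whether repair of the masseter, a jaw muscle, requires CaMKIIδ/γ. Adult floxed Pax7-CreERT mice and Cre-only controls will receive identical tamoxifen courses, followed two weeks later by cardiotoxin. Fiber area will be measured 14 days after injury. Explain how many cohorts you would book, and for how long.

**Model answer.** Tamoxifen's own effects on repair are covered, since both groups receive it equally.

However, the timetable equates disabling a component with eliminating its activity. A responsive system can run on what is left. An adrenaline receptor with an "uncoupling" mutation still signals substantially when overexpressed, probably because amplification magnifies its remaining function.

Here, kinase predating deletion could support repair and hide a requirement. Preliminary work on limb muscle indicates that quiescent satellite cells can hold CaMKII for at least three months, so waiting is undependable. The masseter may behave similarly.

I would first blot freshly isolated masseter satellite cells from a tamoxifen-treated pilot cohort. If protein remains, I would book two cohorts, each with both genotypes, for ten weeks beyond dosing. Both get a depleting injury and eight weeks to regenerate. One supplies myoblasts to confirm protein loss, after which the other is reinjured and measured at 14 days.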